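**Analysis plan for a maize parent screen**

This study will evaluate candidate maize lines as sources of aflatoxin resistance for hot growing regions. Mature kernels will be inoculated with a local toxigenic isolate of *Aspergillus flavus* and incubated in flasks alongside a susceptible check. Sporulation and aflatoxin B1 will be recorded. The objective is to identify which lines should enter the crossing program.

The primary outcome will be aflatoxin B1 in intact living kernels at 35°C, with a parallel assay at 31°C as the baseline. The baseline alone is insufficient because a line resistant there can accumulate susceptible levels at 35°C. How common this is cannot be judged from the single accession and isolate for which it is known, so all candidates will be tested.

Each entry will have three 10 g flasks per temperature, at 25% moisture and about 350,000 spores per gram, incubated for five days. We will report mean toxin and its spread, each line's fold change between temperatures, and its level relative to the check at 35°C. Sporulation will play no part in selection, since it can stay low while toxin increases.

Conclusions will concern the kernel assay, whose value for choosing field parents still awaits confirmation. Lines that rise far above their baseline and toward the check will not serve as resistance donors. Lines that stay low at 35°C, with the check high, will be advanced.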